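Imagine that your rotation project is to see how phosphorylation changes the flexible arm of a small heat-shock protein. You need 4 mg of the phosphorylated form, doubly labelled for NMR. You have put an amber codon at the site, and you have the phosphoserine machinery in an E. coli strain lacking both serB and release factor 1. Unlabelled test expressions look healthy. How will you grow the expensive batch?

Most of you would grow lots of cells cheaply, move them into labelled minimal medium and turn the temperature down. You would get plenty of protein, and as much as 90% of it could have no phosphate. With release factor 1 gone, a ribosome waiting at amber will accept a near match and carry on. No phosphatase inhibitor can protect a phosphate that was never there.

So remember three things together: few cells, complete medium, warm expression.

Pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium with modest selection, say 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. After a night at 37°C, the OD600 should be 3–8. Put 1 mL into each 100 mL of labelled Celtone complete, in 500 mL baffled flasks. Yes, that is the whole medium, and it covers the cells' need for serine too. Shake at 200 rpm and 37°C. When the OD600 reaches 0.6–0.8, add 1 mM IPTG. The centrifuge stays off until harvest, and you cool towards 25°C only if your protein is insoluble.

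You are aiming for 80–90% phosphorylation. That expectation has little testing across sites behind it, and we cannot cleanly separate the effects of density and medium. So practise without isotope at 25, 30 and 37°C, sampling after a few hours and the next morning. Purify, and run a Phos-tag gel with an unphosphorylated control. Divide the upper band by both bands together, and let that fraction choose your conditions before yield does.

Multiply the fraction by your yield per litre and your downstream recovery, and divide 4 mg by the answer. That is your volume.

Finally, check the real batch by Phos-tag and mass spectrometry. Lost phosphate leaves serine, 80 Da lighter, while misreading leaves something like glutamine. If the remaining unmodified protein clutters your spectra, try ion exchange.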